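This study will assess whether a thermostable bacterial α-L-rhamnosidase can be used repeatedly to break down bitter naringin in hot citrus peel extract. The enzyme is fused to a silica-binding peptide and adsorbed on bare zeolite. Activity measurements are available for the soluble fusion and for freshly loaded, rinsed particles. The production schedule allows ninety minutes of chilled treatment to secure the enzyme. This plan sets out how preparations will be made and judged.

The primary preparation will be crosslinked with 10% glutaraldehyde, and the primary outcome will be retention under an elution challenge. A conventional 0.5% treatment is unsuitable as the default because, when brief and cold, it can leave on the order of half the enzyme releasable. The support has no amines and the peptide binds reversibly, so retention requires extensive bonding among the proteins themselves.

1. Portions of zeolite weighing 5 mg will receive approximately 20 µg of enzyme and be washed in 50 mM phosphate, pH 6.

2. Pellets will be suspended in 100 µL of 0%, 0.5%, 3% or 10% glutaraldehyde. Using stock volume = final volume × target concentration ÷ stock concentration, these require 0, 2, 12 or 40 µL of 25% stock, with buffer making up the balance. If enzyme is scarce, the intermediate doses will be dropped.

3. Rotation will last 1.5 hours at 4 °C and be followed by three washes of 500 µL each. Clumping, which is expected at higher doses, will be recorded.

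4. Samples will undergo three room-temperature extractions of five minutes in 1 M betaine, pH 6. The challenge will count as valid only if the 0% sample releases enzyme. Routine washes will not count as evidence, since the peptide resists them unaided.

5. Eluate and particle activities will be expressed as fractions of starting activity. Eluted activity will be read as insufficient crosslinking. A shortfall in the sum will be read as possible inactivation or diffusion limitation.

6. The lowest dose that gives no detectable elution and preserves activity will advance to repeated cycles in peel extract. The 0% preparation will run in parallel, as crosslinking does not guarantee better performance in early cycles.

The 10% figure comes from a narrow range of glycosidases and has not been established as optimal. Whether weaker treatment shortens working life is also unknown. Changing to an aminated support, or raising treatment time, temperature or pH, will trigger a new concentration series.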